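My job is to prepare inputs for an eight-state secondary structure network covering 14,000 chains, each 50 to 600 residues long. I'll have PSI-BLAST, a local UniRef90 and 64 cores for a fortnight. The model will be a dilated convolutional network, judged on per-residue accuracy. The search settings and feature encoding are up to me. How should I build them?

The tool is iterative: whatever it finds becomes the basis for looking further away. I need a portrait of one particular object, though, and a composite tends to lose its likeness as less similar examples are blended in. The best stopping point for discovery could be well past the best one for description.

My objects are query chains, and the later additions are distant homologs, which may share a fold while differing residue by residue. That probably dilutes the structural signal. If I default to three rounds and keep the last, I could spend extra computing time to lose accuracy, and then blame the network.

Reasoning alone won't tell me where to stop. Empirically, the first two profiles stacked can beat the third by nearly two points, with each later round worse again. Raw log-odds may also have a small edge over the customary sigmoid. Not every lab sees this, so I'll treat it as a starting choice to verify.

I'll search full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing with `-out_ascii_pssm` and allowing thousands of hits. After confirming on a few chains that both files appear, I'll join the two raw blocks, 40 features per residue, to the one-hot encoding. Early convergence just means reusing the first profile.

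On a subset I'll also run round 3. With several seeds, I'll compare each round against the stack, and raw against sigmoid, on validation chains before committing the fortnight.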